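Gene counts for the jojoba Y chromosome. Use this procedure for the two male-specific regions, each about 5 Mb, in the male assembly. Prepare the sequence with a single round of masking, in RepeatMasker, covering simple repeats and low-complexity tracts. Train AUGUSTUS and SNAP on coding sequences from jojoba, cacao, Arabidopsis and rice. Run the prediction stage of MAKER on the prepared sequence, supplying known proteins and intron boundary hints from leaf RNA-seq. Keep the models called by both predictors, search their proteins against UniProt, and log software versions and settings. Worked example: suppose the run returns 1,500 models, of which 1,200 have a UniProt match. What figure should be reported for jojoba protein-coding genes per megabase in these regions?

The arithmetic gives 150 models per megabase over 10 Mb, or 120 with a UniProt match. For comparison, roughly 25,000 to 35,000 genes in a genome of about 800 Mb would give 30 to 45 per megabase. Your regions would be three to five times as dense, although non-recombining Y sequence usually loses genes and accumulates transposons.

The likely cause is the masking. Covering only simple repeats and low-complexity tracts leaves transposable elements exposed. If roughly 70% of these regions is transposon sequence, that is 7 Mb, enough for about 700 to 1,400 elements of 5 to 10 kb. Their gag, pol and transposase reading frames could supply most of your models, against roughly 300 to 450 host genes even at average density.

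Random prediction errors are a smaller worry, and dropping the 300 unmatched models won't fix this. Both predictors recognise transposon coding sequence, so they will agree on it, and UniProt contains many transposon proteins, so those models will match. Leaf RNA-seq hints guide predictions without requiring each to be expressed.

I wouldn't report either 150 or 120 as jojoba's protein-coding gene density. Build a repeat library from the whole male assembly with RepeatModeler or EDTA, remove host genes from it, mask interspersed repeats and rerun MAKER. Then discard remaining models with transposon domains and divide the supported count by 10 Mb. I would expect a few tens per megabase or fewer, but the reportable figure has to come from that rerun.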